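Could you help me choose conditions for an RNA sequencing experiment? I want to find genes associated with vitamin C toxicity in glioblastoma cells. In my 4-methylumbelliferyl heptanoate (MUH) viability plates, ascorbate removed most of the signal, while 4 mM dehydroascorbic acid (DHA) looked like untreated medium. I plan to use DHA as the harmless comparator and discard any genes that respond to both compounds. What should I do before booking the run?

First test whether your comparator really is harmless. MUH reports esterase activity and can stay flat when DHA leaves roughly half as much cell material, so your filter could discard the very genes you want.

Repeat your intended doses and exposure time. Read MUH, immediately fix those wells, and stain their protein with sulforhodamine B. Count parallel wells too, since this gap is documented in few lines. If protein and counts fall relative to untreated cells, analyze DHA as a weaker active treatment, drop the filter, and use untreated cells as your baseline.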